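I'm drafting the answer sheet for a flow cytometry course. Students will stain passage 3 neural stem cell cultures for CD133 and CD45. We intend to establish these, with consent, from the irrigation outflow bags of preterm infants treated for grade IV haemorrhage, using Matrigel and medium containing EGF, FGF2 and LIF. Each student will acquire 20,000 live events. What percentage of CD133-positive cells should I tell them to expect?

The number depends on when in the procedure your material comes out, and yours comes during the rinse. Once the resident liquid has been removed from any reservoir, much of what was suspended in it has gone too. Further flushing need not replace it, however generous the volume.

The ventricles are your reservoir, and stem cells from the torn germinal zone probably collect there and exit ahead of the irrigation. For outflow bags, write down roughly 25%, with a wide spread, as few donors have been characterised. The figure of about 60% belongs to cultures of the initial CSF. Students given that target would decide that their staining had failed, or move their gates to reach it. Three passages in your medium won't make up the difference.

If you want a mostly positive population for the class, change what you request from theatre. Ask for the first syringe of bloody CSF, taken with minimal suction before any Ringer's solution goes in. Pellet it at 370 × g for 10 minutes and grow it with nothing added from the bags. Then measure each culture yourself before printing the sheet.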